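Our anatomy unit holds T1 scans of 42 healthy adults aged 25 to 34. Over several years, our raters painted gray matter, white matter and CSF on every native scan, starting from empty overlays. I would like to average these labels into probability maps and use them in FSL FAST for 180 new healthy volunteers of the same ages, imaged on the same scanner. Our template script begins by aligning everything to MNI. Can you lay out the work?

You can average the labels you have. Cohort priors inherit a bias when the segmentations behind them came from FAST runs seeded with standard MNI priors, even if those served only for initialization. The error is shared, so it survives averaging, and such segmentations have to be redone without priors. Your raters started from empty overlays, so no atlas fed into their labels. Rigid alignment to MNI only sets position and orientation.

1. Treat the 42 scans as one ten-year band. Set several aside for evaluation, leaving about 35 for the maps.
2. Bias-correct the scans and extract the brains. Inspect the labels for recurring slips, since these would also persist in an average.
3. Scale the images to a common gray matter intensity, align them rigidly to MNI so that brain size is preserved, and average them.
4. Register the images nonlinearly to that average and average again. Repeat from coarse to fine until the root mean square difference between successive templates levels off.
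5. Apply each person's final transform to their three tissue masks, and average each tissue separately.
6. Bias-correct and extract each new volunteer's brain, then register the template to it. Run FAST with your maps under `-A` and that transform under `-a`. Include `-P` to keep the maps active after initialization.
7. Segment the reserved scans in the same way, and also with no priors and with MNI initialization as baselines. For gray and white matter separately, calculate Dice overlap, 2|A∩B|/(|A|+|B|), where A is the automatic mask and B is the painted one. Examine signed volume differences to see which way any errors run.

Custom priors are more likely to improve on a prior-free run for gray matter than for white. Your reserved scans will give a rough idea of the gain on your scanner.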